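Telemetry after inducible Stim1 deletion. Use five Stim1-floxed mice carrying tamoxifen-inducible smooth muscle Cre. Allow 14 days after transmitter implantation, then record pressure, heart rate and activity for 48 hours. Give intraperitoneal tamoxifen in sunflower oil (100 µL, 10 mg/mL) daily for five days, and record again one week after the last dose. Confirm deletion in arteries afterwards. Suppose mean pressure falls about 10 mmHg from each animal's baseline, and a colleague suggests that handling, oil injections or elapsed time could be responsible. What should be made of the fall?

Before-and-after telemetry was developed in healthy, freely moving animals, and relies on recovery from surgery, a stable baseline and no lingering effect of the dosing. Your mice should largely meet those conditions. Fourteen days normally restores pressure and its daily rhythm, and drift over another twelve days should be a few mmHg at most. Handling raises pressure for minutes to hours, and 100 µL doses of oil have no obvious way to lower it a week later. These would have to produce a sustained, consistent depressor effect, which is unlikely.

Tamoxifen is a fairer concern, since it is vasoactive and clears slowly from oil. However, most of it should be gone after a week, and a residual effect as large as 10 mmHg would be surprising. Deletion also reaches gut smooth muscle, so illness could lower pressure, but that should show as weight loss or reduced activity.

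With deletion confirmed and the mice behaving normally, I would read the fall as most likely caused by loss of smooth muscle STIM1, consistent with reduced vascular tone. Check that it holds at matched activity and that pulse pressure has not become damped. Tamoxifen-treated Cre mice without floxed alleles would formally secure the attribution, but your colleague's alternatives are unlikely to explain it.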